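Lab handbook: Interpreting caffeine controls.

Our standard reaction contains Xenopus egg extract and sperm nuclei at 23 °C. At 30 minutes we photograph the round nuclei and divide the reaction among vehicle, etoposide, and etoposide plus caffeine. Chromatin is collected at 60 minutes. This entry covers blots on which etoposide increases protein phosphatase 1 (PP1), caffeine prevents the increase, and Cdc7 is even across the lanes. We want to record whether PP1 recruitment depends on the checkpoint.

Etoposide present while sperm decondense traps topoisomerase II, keeps nuclei small and lowers chromatin Cdc7 without involving the checkpoint. Our nuclei have already formed when they meet the drug, so the usual interpretation applies.

1. Normalise PP1 to a histone, because chromatin recovery varies between tubes.
2. Compare lanes from the same harvest, because binding changes over time.
3. Record the recruitment as checkpoint-dependent, because caffeine prevents it.
4. Check the photographs and Cdc7 lanes for each new extract, because experience with drug timing varies between labs.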